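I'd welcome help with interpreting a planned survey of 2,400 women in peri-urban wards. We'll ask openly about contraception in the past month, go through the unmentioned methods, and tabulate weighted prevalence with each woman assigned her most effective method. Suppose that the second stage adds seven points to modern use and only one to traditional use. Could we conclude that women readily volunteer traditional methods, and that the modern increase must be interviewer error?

Your table squeezes several possible answers into one category, and your interpretation assumes that certain answers never need a reminder. Ranking hides additions lower down the order, while free recall can miss even important things, probably when they are private or no longer feel active.

Thus a pill user who adds withdrawal changes nothing in your table, whereas a woman who acknowledges an implant can leave nonuse altogether. You could both overlook traditional reports and discard real modern users.

Neither conclusion would follow. Naming methods can uncover substantial modern use, even doubling implants and injectables, and a larger modern gain is expected under your coding. Other groups' findings are mixed, so examine your own data.

Calculate the changes in modern-only, traditional-only and combined use. Their sum should equal the fall in nonuse, here eight points. Then add the combined change to the traditional gain. If it were five points, traditional use would gain six against modern's seven under any-use coding. Report both rules, and test the error explanation by comparing interviewers and requesting insertion or injection dates.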